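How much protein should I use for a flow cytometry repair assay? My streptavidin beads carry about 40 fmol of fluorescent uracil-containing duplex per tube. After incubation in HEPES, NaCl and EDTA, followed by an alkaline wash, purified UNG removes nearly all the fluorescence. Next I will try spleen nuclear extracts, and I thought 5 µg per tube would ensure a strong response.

A trace of tethered DNA, on beads or plates, can be covered by an extract's other DNA-binding proteins. That probably explains why crude extract gives weak cleavage that worsens as you add more, even when purified UNG works. Put nonspecific competitor in every tube from the outset, standards included, beginning with herring sperm DNA at 1 µg/ml. Titrate it against 5 µg of extract, keeping the lowest concentration that maximizes cleavage without shifting the standards. The load at which inhibition begins may differ on beads, so check that halving the extract halves calculated activity.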